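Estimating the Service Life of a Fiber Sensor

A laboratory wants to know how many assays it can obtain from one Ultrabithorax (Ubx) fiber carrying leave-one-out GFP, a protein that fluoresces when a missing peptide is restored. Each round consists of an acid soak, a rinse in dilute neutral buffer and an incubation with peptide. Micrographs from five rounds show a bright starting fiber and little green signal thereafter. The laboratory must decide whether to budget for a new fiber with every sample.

A lifetime can be estimated only after the first reset works. An immediate loss of response resembles acid damage, but it can arise from electrostatics. Negative side chains surrounding the empty pocket are thought to bind the positive Ubx matrix during neutralization and exclude incoming peptide. A low-salt reset favors that contact, and so can make a sound sensor seem disposable.

The remedy is 1.0–1.25 M NaCl during both peptide removal and refolding. At 0.5 M, little binding returns. At 1.5 M, persistent fluorescence obscures the response and could be mistaken for durability.

Begin with new fibers 10–20 µm across, preferably containing one part fusion to nine parts plain Ubx, since thick or sensor-rich fibers have more background. Pass them through four 10-minute baths, all buffered with 50 mM Tris and 50 mM NaH2PO4.

1. The stripping bath, at pH 2.0, contains 1.25 M NaCl, 0.1% SDS and 100 mM 2-mercaptoethanol.
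2. The next bath, at pH 8.75, purposely contains only 0.3 M NaCl.
3. The third, at pH 7.5, contains 1.25 M NaCl, 0.1% CHAPS, 10 mM 2-mercaptoethanol and 10 mM imidazole.
4. The last matches the third, except that imidazole is 20 mM.

Hold the fibers overnight at 25°C in 100 mM sodium phosphate and 0.5 M NaCl, pH 8.0, with 120 µM peptide for one group and none for the other. Scale green intensity by diameter and blue dityrosine fluorescence, and express it relative to untreated fibers. A working reset gives roughly a threefold difference. Two dark groups call for more salt, while two bright groups call for less salt, thinner fibers or less fusion protein.

Now repeat the cycle, imaging after every strip and every reload. Service life is the number of rounds for which the reloaded-to-stripped ratio exceeds a threshold chosen beforehand. Evidence for this procedure extends to just one cycle, so further reuse must be measured before it enters a budget.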